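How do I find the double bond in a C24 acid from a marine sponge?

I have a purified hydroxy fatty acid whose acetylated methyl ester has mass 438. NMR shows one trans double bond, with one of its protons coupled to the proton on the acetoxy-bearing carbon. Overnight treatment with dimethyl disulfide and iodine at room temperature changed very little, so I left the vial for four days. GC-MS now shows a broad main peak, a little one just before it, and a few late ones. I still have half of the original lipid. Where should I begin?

Begin by checking the broad peak for mass 426. Your coupling shows an allylic acetate, and these react slowly, mainly by swapping acetate for methylthio while retaining a double bond. The usual search for a gain of 94, at 532, misses that chemistry. Nor should you assume that the remaining double bond has reacted by now. At four days, thioethers typically outweigh tris(methylthio) products by roughly two to one.

1. Calculate both product masses. The thioethers are 438 − 12 = 426, and the tris compounds are 426 + 94 = 520.

2. Examine the front, middle and tail of the broad peak. Sulfur attaches at either end of the three-carbon allylic unit, so one pure acid gives two overlapping isomers. Call the peak a mixture unless they separate. If the little earlier peak has the same spectrum, it probably contains cis isomers.

3. Find the ions at 86 + R and 86 + R′, where R and R′ are the masses of the chain segments outside that unit. Yours should total 512. As an illustration, a unit at C16–C18 has segments of 85 and 255, giving 171 and 341.

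4. Look among the late peaks for tris fragments at 60 + R and 60 + R′, which would be 145 and 315 in that illustration. Stereoisomers can account for several peaks.

5. If you can isolate enough thioether, run proton NMR in CDCl3. Look for alkene signals near 5.17 and 5.40 ppm with 15 Hz coupling, the sulfur-bearing methine near 2.99, and the S-methyl near 1.97.

6. Hydrogenate some reserved lipid over Adams' catalyst before hydrolyzing it. Acetylate, methylate and locate the oxygen from its alpha-cleavage ions. You need this because the thioethers cannot distinguish an 18-acetoxy-16-ene from a 16-acetoxy-17-ene.

Support for the product ratio in long natural chains is only qualitative. Measure it yourself, especially if you alter the time, temperature or amount of iodine.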